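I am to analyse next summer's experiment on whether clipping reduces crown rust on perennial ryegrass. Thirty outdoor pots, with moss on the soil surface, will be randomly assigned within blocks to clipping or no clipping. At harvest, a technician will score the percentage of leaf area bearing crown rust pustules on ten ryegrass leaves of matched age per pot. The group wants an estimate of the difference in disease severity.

I'll compare rust severity between clipped and unclipped pots directly, and read the result as a difference in disease on the ryegrass.

The moss would give me pause if the response were a sum of soil reads labelled as plant pathogens. A change in such a sum can come mostly from one fungus whose host may be another plant in the pot. I would then refit without that fungus, compare effect sizes and investigate its hosts.

Here, though, the technician will be scoring one recognisable disease on the ryegrass leaves themselves. Whatever lives on the moss contributes no pustules to that score. I have no pooled guild to take apart and no host to establish.

Clipping is assigned to pots, so I'll average the ten leaves within each pot and model those means with treatment and block. I'll inspect the residuals, transform the response if needed, and give the difference with its confidence interval. A reduction wouldn't tell me why it occurred, since defences, canopy humidity and removal of infected leaves could each play a part. But the group is asking how much severity changes, so I'll go ahead with the ordinary blocked comparison.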